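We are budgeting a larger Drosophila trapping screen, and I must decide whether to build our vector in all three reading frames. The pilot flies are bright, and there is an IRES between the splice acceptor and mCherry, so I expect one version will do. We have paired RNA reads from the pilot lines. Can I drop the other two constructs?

First establish that the IRES reaches the mature message. Flies can glow even when a cryptic acceptor just before mCherry eliminates it, potentially making translation frame-dependent. Searching beside the intended acceptor would miss those transcripts.

Instead, retrieve reads containing mCherry's beginning in either orientation, using a query absent from the fly genome and requiring mCherry-specific mates. Trace backward to where vector gives way to fly sequence, checking for a vector AG and a host donor. Nobody knows how common bypass is, so inspect several lines. If the IRES is gone, assess frames from the actual junction before dropping anything.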